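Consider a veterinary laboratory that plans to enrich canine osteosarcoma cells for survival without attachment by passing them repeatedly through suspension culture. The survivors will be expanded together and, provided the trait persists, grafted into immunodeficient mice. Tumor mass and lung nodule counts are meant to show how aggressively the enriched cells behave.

The customary reading assigns every lesion to the enriched cells, overlooking what else was injected. Even a line with a durable trait can retain many genetically parental-like cells, which can produce nearly all its tumors. This occurs in invasion-selected human breast cancer cells and could extend to canine lines. Find a marker separating the populations, such as DNA content if ploidy differs. Measure their proportions in the inoculum and each lesion, excluding host cells. The laboratory should assign each tumor and lung nodule only to the populations recovered from it.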